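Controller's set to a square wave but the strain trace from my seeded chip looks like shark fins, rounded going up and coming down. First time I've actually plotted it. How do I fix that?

Most likely the vacuum is taking time to build and release. The controller switches sharply, but air has to pass through valves and tubing, which produces just that shape. Some rounding is normal, so if the trace reaches your target strain and returns to baseline each cycle, you may have nothing to fix.

The quickest check is to tee a pressure sensor in right at the chip and record it alongside strain. Use 0.05 Hz so you can see the plateaus, and film at 30 frames per second or more with smoothing off, since averaging also rounds corners.

- If pressure is rounded too, shorten and widen the tubing, clear any condensate, and replace wet filters. Put a three-way valve near the chip, with a vacuum reservoir upstream. A slow rise with low final vacuum suggests a leak or weak supply, while a slow return suggests a restricted vent.
- If pressure is square but strain lags, liquid is probably resisting the movement, because stretching changes the channel volumes. Check that the vacuum chambers are dry, then open the culture channels to reservoirs. If that sharpens the trace, use shorter, wider outlets and clear any blockage.
- If only the seeded chip lags, or it lags more than a medium-filled blank on the same line, suspect mucus, debris or thick tissue. Flush gently and repeat. Mature intestinal epithelium can damp the motion even though it is too soft to change the final strain, and that needs no fixing. This varies between labs, so check by timing a spare chip's recoil before and after trypsinising, with the tubing unchanged.

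Without a sensor, start with that blank comparison, then connect the chip with the shortest tubing you can and see whether the edges sharpen.

If some lag remains, measure the time to reach 63% of the final strain on a seeded chip and make each half cycle at least three times that, which gets you to 95%. Alternatively, use a sine wave, which suits breathing or peristalsis anyway, and calibrate its amplitude at your working frequency. Avoid simply turning up the vacuum, since that won't shorten the lag and can overstretch the cells.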